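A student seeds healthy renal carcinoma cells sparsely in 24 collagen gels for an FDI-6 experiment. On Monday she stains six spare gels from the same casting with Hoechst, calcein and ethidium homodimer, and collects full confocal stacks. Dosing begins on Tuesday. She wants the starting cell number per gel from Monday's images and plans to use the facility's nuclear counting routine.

Question 1. Under what conditions would counting nuclei misrepresent cell number?

Answer. It fails when treatment breaks the correspondence between one cell and one visible nucleus. A drug such as FDI-6 at high concentration can leave many cells without Hoechst signal, and a dead-cell dye may not flag them. Other nuclei fragment and get counted repeatedly. Cells must then be defined from a whole-cell stain, with undetectable and fragmented nuclei reported as outcomes.

Question 2. Do those conditions apply to these stacks?

Answer. They do not. The images were collected the day before dosing, so the drug cannot have altered the nuclei or their staining. Healthy, sparse cells should nearly all show one nucleus each, and the facility's routine is appropriate.

Question 3. How should she obtain the starting number?

Answer. She should threshold Hoechst against background, segment nuclei in three dimensions, separate any that touch, and count each once. She then multiplies each count by gel volume divided by imaged volume, and reports the mean and spread across the six gels.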